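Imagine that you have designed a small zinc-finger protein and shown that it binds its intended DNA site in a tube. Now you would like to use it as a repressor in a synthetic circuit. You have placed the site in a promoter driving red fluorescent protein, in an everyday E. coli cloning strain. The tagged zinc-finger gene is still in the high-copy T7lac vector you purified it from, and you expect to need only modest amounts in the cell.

Plasmids like this can respond to IPTG even in cells that have no T7 polymerase. Perhaps the host polymerase is responsible, although that is untested. So before you spend a week swapping promoters, transform what you have. Try 0, 3, 5, 10 and 15 micromolar IPTG, plus 100 and 1000. Harvest at equal density, immunoblot equal total protein, and pick your dose from the bands. Use empty vector as your negative control, because uninduced cells may make protein too. We don't know how widely this holds, so if your band never appears or never changes, then you subclone.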